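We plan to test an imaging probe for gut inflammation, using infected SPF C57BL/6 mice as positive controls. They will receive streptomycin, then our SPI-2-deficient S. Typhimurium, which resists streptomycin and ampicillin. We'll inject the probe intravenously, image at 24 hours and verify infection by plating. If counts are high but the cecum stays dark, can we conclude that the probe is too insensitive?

You would be certifying a positive control by the presence of the stimulus, while your probe detects the response. These can come apart when preparation alters the community in which the stimulus acts.

After streptomycin, an SPI-2 mutant can fill the gut yet cause hardly any day-one colitis, even with SPI-1 intact. The microbiota is involved, though nobody knows the trigger. A dark cecum might therefore be accurate, and you could discard a good probe.

Since your strain already resists ampicillin, pretreat with that instead, giving 20 mg by gavage 24 hours before infection. Expect roughly a hundredfold more day-one fecal lipocalin-2, although your colony may differ. Count a dark image against the probe only if that mouse has lipocalin-2 well above 200 ng/g and colitis on histology.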